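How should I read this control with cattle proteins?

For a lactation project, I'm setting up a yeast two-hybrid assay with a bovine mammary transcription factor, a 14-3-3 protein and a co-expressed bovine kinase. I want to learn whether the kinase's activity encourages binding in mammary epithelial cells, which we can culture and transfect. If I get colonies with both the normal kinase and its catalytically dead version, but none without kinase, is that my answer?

No. You would know that the yeast reporter doesn't need normal kinase activity, but phosphorylation of your factor and its behavior in mammary cells would still be open questions.

The reason for holding on comes from human proteins. PAK5 lets estrogen receptor α and 14-3-3β give two-hybrid growth even when it is dead. Overexpress it in HEK293 cells, though, and it has to be active to increase the receptor's phosphorylation and pull-down. Your cattle proteins may or may not do the same.

A reasonable way to find out is to set up three mammary cell transfections: factor alone, factor with normal kinase, and factor with dead kinase. Get the two kinases expressed equally. Immunoprecipitate the factor and compare phosphoprotein stain per unit of total protein stain. In a separate assay, see how much factor beads carrying recombinant 14-3-3 retrieve from each lysate. Greater retrieval with the normal kinase than with the dead one reveals an effect of activity that the colonies missed.

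So if the growth repeats, hang on to the kinase and move into your cells.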